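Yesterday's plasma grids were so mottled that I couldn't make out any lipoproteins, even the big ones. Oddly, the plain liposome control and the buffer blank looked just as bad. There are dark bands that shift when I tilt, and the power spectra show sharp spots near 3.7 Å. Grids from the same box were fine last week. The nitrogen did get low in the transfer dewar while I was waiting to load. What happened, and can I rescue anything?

Your grids almost certainly warmed up when the nitrogen ran low, and the ice crystallized. Sharp spots near 3.7 Å and bands that move with tilt indicate crystalline ice, and the bad blank clears your plasma. Vitreous ice converts above roughly −135 °C, which an exposed grid can reach quickly.

Recooling won't reverse this, so those grids are lost, but any that stayed submerged may be fine.

1. Screen a grid that never left storage, ideally from the same freezing session. If it is vitreous, the transfer was at fault and you can use the rest.
2. If the whole box was in that dewar, check one or two that sat lowest, but plan to refreeze.
3. If a stored grid is also crystalline, check the storage dewar's fill history, then load a known good grid from elsewhere. If that fails too, ask the facility to check the holder or autoloader temperatures.
4. When refreezing, use ethane just above its freezing point, and screen a buffer blank before spending plasma. Use an aliquot that hasn't been repeatedly thawed.

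Next time, keep the box under a few centimeters of nitrogen, precool every tool, and leave the grids in storage until the microscope is ready. Splitting duplicates between two boxes means one bad transfer won't cost you everything.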